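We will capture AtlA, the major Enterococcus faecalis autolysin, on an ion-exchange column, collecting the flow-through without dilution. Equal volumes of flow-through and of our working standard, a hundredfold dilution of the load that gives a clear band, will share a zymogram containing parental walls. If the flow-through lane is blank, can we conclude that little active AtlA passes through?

Review: Dilution is the usual objection to a blank fraction, but this one is collected undiluted. More interesting is that you infer absence from a signal requiring wall to dissolve as well as be cut. Colony counts undercount fungal cell fusion in a comparable way, probably because some fused cells never grow. Zymograms can thus miss weak hydrolases, probably because cross-linked walls survive sparse cutting.

That failure needs an enzyme too feeble to clear the substrate. AtlA is strongly lytic, and your standard registers on these very walls at one percent of the load. A blank beside it means that less than about that much active enzyme passes through. Go ahead with parental walls as proposed.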